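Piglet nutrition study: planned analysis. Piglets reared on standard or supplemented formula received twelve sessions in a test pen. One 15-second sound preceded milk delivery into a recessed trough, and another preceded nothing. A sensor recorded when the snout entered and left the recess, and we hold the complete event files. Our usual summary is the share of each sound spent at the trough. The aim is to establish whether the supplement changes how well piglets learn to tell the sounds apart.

We will score three behaviors and combine them within each piglet. One animal may wait at the trough, another may check it repeatedly, and a third may just get there faster. Trough time alone would understate learning in the last two, and could make a dietary effect on style look like an effect on learning.

1. Each trial will yield entries, percentage time in the recess, and 15 seconds minus first-entry latency. Trials without trough activity will score zero throughout. By our convention, piglets already inside at onset will receive a latency of zero.

2. Every piglet will have its own three-column table, with one row per trial, covering both sounds and all sessions. If discrimination emerges late, we will use a later window shared by all piglets so that early variation does not dominate.

3. We will calculate z = (value − column mean) / column standard deviation. Doing this separately by sound or session would erase the differences under study.

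4. We will run principal component analysis on each table without sound labels. Each trial's first component score, PC1, is the sum of its three z-scores multiplied by their loadings, signed so that higher means stronger approach.

5. Mean PC1 per piglet, sound and session will enter a mixed ANOVA testing diet × sound and diet × sound × session.

6. All three raw measures will be analyzed and reported too. They will also supply comparisons of overall responding, which standardization removes.

A diet difference confined to raw measures will suggest altered style, while one persisting in PC1 will better support altered discrimination. Nonlearner status will require agreement across every measure.

Support for this scoring comes from rodents in one laboratory. False-positive rates are unknown, and individual weights make animals imperfectly comparable. We will therefore inspect each piglet's loadings and curves, checking whether PC1 tracks its clearest raw measure or merely session drift.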